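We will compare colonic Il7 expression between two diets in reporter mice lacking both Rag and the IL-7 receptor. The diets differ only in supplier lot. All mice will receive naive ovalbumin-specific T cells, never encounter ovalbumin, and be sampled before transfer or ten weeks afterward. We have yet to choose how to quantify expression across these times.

**Review:** Colitis could add leukocyte RNA, but these T cells never meet their antigen. The subtler issue is a reference that shifts with treatment, as when a reductant meant to zero a leaf's peroxide sensor oxidises it instead.

Transfer can dim the colon by reversing epithelial overgrowth, a loss that normalization largely cancels, while IL-7 consumption apparently relieves repression and raises Il7/β-actin. Reports are mixed, so work in receptor-competent hosts should check this.

Both effects require the host's IL-7 receptor, however. Your mice have neither IL-7-driven overgrowth to reverse nor feedback to relieve. Use ordinary Il7/β-actin qPCR on matched colon segments, with standard imaging, and compare the groups directly.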